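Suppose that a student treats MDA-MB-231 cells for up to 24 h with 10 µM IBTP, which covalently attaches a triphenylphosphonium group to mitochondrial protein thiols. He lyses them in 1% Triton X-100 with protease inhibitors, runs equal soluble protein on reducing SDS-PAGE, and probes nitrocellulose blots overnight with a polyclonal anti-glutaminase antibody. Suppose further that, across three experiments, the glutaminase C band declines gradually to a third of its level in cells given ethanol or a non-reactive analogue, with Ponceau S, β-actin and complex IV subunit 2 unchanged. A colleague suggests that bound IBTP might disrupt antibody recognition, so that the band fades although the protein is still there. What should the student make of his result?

I'll start with what the colleague's explanation would require. IBTP forms a stable thioether, so the adduct will survive reducing SDS-PAGE and could obscure an epitope containing a modified cysteine. But a polyclonal antibody usually recognises several epitopes on the denatured protein, and many will contain no cysteine. To lose two thirds of the signal, at least two thirds of the glutaminase molecules would have to be modified, even if modification abolished all binding. That means both very extensive labelling and an antibody dominated by the affected site. I could imagine this with a short, cysteine-containing peptide immunogen, which is easy to look up, but otherwise I find it unlikely. The gradual decline doesn't settle the matter, since adducts also accumulate over time.

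Next I wonder whether the protein is simply missing from the fraction he loads. Modified protein could aggregate and be discarded with the Triton-insoluble pellet. That would require most of the glutaminase C to become insoluble and escape mitochondrial proteases. It seems more credible to me than epitope masking, although nothing here points to it, and it would still represent a real loss of soluble enzyme. Blotting the pellet or a whole-cell SDS lysate would distinguish aggregation from disappearance.

I see little support for a loading error or wholesale mitochondrial loss, because Ponceau S, actin and the complex IV subunit are unchanged. The inactive analogue also argues against an effect of the accumulating cation alone.

I would therefore take the result as a real decline: IBTP lowers soluble glutaminase C to about a third of control, in a way that depends on its thiol reactivity. Epitope masking is not a good reason to withhold that conclusion. He would need further evidence before claiming that the enzyme is directly modified or degraded faster.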